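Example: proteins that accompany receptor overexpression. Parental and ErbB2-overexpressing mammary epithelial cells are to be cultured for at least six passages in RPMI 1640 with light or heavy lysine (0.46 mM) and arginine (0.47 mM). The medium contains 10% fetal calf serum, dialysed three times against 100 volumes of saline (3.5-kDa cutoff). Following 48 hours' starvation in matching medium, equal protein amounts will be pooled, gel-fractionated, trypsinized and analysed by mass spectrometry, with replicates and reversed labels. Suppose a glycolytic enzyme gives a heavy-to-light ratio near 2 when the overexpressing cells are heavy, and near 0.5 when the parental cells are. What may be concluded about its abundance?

Let's ask what else could supply light signal. Serum brings unlabelled amino acids, but three dialyses against 100 volumes reduce them by up to a millionfold, leaving a negligible amount beside 0.46 mM label. Six passages mean at least six doublings, so original protein is below about 2%, even before turnover. Starvation uses matching medium and adds no new light source. We might lose a few percent of labelling, far short of a twofold effect.

Heavy arginine can also become proline, moving some heavy peptide signal into satellite peaks. RPMI's own proline limits this, and the swap tests both worries. Either would lower heavy-to-light ratios in both orientations. If we multiply 2 by 0.5 we get 1, so there is no appreciable shared bias.

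Dialysis and starvation also remove nutrients and growth signals, but both lines experience that, so it defines the condition being compared. After pooling, the gel and trypsin treat both isotopic forms alike.

We can conclude that the enzyme is about twice as abundant, relative to total protein, in the ErbB2-overexpressing cells under these starved conditions. The ratio does not tell us its activity, or whether synthesis or stability changed.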